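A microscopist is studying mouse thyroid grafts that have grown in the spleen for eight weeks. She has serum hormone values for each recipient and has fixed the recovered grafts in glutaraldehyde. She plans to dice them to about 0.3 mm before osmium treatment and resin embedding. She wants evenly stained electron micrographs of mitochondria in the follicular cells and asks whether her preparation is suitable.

Staining depends on diffusion, whose time scales as width squared, so halving the width roughly quarters the wait. Cutting to width d with damage depth t leaves about (1 − 2t/d)³ intact. That loss probably dominates when living thyroid enters the spleen, where circulation returns in about two days, favoring 0.7 mm pieces through a 20G needle. Grafting results vary between labs and need a local check. Her tissue is already fixed, so survival is irrelevant. She should dice as planned and image cells away from the cut edges.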